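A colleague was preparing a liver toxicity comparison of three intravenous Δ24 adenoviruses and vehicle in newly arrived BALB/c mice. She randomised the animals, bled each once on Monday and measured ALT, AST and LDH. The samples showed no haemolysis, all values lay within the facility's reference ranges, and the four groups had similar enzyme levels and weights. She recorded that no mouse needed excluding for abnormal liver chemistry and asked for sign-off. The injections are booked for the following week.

Her conclusion is sound. A lone normal panel becomes misleading when it is used to clear a vector that has already entered the circulation. In that case, enzymes may rise at roughly 12 hours, in step with capsid-associated Kupffer cell loss, or at 48–72 hours, in connection with viral gene expression in the liver. Sampling either period leaves the other unexamined.

Monday's blood, however, was drawn before any injection. Neither process could have begun, so repeating the draw 12 hours later would cost the mice blood without revealing any vector effect. One sample per animal is the ordinary way to screen for existing abnormalities.

She has checked sample quality, compared individual values with local ranges and confirmed that the groups start out alike. She should file these results as baselines, keep her allocation and let the animals recover. I am happy to sign off.

The dosing phase will need both windows. Because experience differs among laboratories, she should confirm them with a pilot of her own vectors, but this screen needs no further work.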